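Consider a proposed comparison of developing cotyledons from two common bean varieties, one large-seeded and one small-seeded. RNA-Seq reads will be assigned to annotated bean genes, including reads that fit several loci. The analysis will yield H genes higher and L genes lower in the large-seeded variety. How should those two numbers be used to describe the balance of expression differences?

Each passing model adds one to H or L, whatever it encodes. If h and l of those models are ribosomal DNA, the other genes number H − h and L − l. In immature soybean cotyledons mapped to Wm82.a2 with multimapping, rDNA can reach a third of one total. Bean is untested, so obtain h and l by matching hit sequences to nuclear and organellar rRNAs, inspecting weak matches and keeping ribosomal protein genes apart. If both are zero, use H and L. Otherwise, publish both pairs and judge the balance after subtraction.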